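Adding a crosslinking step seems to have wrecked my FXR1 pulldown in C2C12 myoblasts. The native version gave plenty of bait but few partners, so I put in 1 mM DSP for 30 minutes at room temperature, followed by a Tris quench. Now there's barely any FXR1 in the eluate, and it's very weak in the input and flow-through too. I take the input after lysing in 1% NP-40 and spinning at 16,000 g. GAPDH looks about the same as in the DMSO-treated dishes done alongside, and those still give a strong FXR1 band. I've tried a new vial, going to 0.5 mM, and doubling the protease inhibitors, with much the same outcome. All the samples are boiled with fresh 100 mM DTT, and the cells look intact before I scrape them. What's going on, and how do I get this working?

Your FXR1 is most likely in the 16,000 g pellet. It sits in large RNA-protein assemblies and on polysomes, which DSP can link into material that NP-40 won't dissolve. Your input is taken after that loss, while soluble GAPDH stays behind. Standard doses can be about 100-fold too high for such baits, so halving yours would change little.

To confirm, blot equal cell equivalents of unspun lysate, supernatant and pellet, boiled in SDS with DTT. If FXR1 is weak even in the unspun lysate, try an antibody against another region, because DSP leaves lysines modified after reduction and can spoil an epitope.

For the next attempt:

1. Titrate DSP at 0, 0.5, 1, 5, 10, 25, 50 and 100 µM for 30 minutes at room temperature in PBS, then quench with 20 to 50 mM Tris for 15 minutes. Around 10 µM is a reasonable first guess, but FXR1's window is uncertain, so blot supernatant and pellet at each dose.
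2. If NP-40 extraction is still poor, lyse in RIPA containing 0.1% SDS and 0.5% deoxycholate, without reducing agent, and sonicate briefly on ice. Recheck the dose in this buffer.
3. Before spinning, digest with Benzonase at about 100 U/mL plus 2 mM magnesium chloride for 30 minutes, omitting EDTA. Skip this if you want RNA or RNA-dependent partners.
4. Choose the highest dose before FXR1 shifts into the pellet, and check a known partner such as FXR2 against an IgG control. Compare partner recovery with your native pulldown to confirm that crosslinking helps.

If it stays insoluble, dissolve the pellet in 1% SDS without DTT and dilute tenfold into NP-40 buffer before the pulldown. Failing that, TurboID labelling captures neighbours without needing complexes to survive extraction.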